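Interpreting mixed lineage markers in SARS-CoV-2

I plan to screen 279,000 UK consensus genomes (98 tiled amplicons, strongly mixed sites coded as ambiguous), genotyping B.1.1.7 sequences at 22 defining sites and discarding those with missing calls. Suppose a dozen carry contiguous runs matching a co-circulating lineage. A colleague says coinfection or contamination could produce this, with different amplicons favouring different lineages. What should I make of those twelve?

Your colleague's mechanism is real, since each amplicon amplifies separately, and primer mismatches or scarce template can let different lineages win in different places. However, most substantial mixtures will leave ambiguous calls at some of your 22 sites and be discarded. To survive, a mixture must be lopsided at every informative amplicon, and also switch direction. Those switches should be scattered or follow primer pools, with little reason to form long blocks. Screening 279,000 genomes could turn up a few lucky patterns, but these become much less plausible as runs lengthen.

The other concern is that defining sites cluster, so a run within one or two amplicons may represent only one or two amplification events. Count independent amplicons, and check that the other lineage's own mutations appear within each block, since reference bases alone are weak evidence.

I would treat the twelve as probable recombinants, especially those with long blocks and one or two breakpoints, while holding short runs as provisional. Confirm that the raw reads lack consistent minor alleles from both parents, check plate neighbours, and re-extract where possible. The same mosaic in independently processed patients would be particularly persuasive and indicate transmission, so twelve genomes may represent fewer recombination events.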